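Does surviving purification make something part of a structure? I have been reading about photosystems, the complexes that capture light in photosynthesis. Loose pigment accompanies them in unequal amounts, so a mutant can seem to have altered built-in pigments until another gentle separation erases the difference. Recovering two things together evidently says little about how they are joined.

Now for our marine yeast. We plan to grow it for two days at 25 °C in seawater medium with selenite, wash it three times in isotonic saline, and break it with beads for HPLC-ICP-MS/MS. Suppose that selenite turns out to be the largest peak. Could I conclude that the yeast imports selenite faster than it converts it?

I would be arguing from joint recovery too, and that counts hangers-on as constituents. My cell stands in for the photosystem, and wall-bound selenite for the loose pigment. I could end up describing a metabolic bottleneck for selenium that never crossed the membrane.

Simply repeating the separation may not suffice here. On marine phytoplankton, plain saline leaves selenite behind, whereas phosphate removes more and mostly spares organic selenium. In yeast that is only a suspicion. I will split a culture and compare one to three cold centrifugal washes, with and without 25 mM sodium phosphate at pH 7.5, analysing the cell extracts. Less selenite with steady organic peaks would point to surface carryover, and I would then use phosphate in all three washes, calling any remainder putative, wash-resistant selenite.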